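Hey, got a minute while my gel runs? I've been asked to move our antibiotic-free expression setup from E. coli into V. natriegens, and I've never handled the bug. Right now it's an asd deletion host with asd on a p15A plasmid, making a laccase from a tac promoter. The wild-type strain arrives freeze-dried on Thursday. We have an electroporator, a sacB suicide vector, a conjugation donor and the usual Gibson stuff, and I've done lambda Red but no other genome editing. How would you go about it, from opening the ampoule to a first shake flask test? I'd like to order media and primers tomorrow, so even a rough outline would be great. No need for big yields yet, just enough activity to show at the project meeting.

I'd test laccase expression in the wild type while building the host by sacB exchange. Allow four weeks. V. natriegens has two asd genes, and your plasmid should go in before the last deletion, because added DAP doesn't appear to rescue their loss, possibly through poor uptake.

Revive at 30 °C in LB plus v2 salts (204 mM NaCl, 23 mM MgCl2, 4.2 mM KCl). Freeze glycerol stocks promptly, as it survives refrigeration poorly.

Order sucrose, ABTS, DAP if your donor needs it, and primers for 800 bp arms and outside screening at both loci. Delete asd2 by conjugating and counterselecting on low-salt 15% sucrose. Electroporate your plasmid in sucrose-phosphate buffer, then delete asd1 while selecting for it. It needs constitutive asd and a temporary marker different from the suicide vector's. Confirm both deletions by PCR and sequencing, then drop antibiotics and check plasmid retention.

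Induce at OD 0.5 with 0.2 mM IPTG and 0.25 mM copper sulfate, leave overnight at 25 °C, and assay lysate against a plasmid-free control. The wild-type test needs antibiotic, but gives you a fallback for the meeting.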